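An enzyme that destroys ampicillin protects Salmonella only once it leaves the cytoplasm, so geneticists use it to select for altered flagellar export. When they block the commonest class of mutant, many survivors turn out to use an altered general secretion channel instead. Barring one path doesn't prevent an outcome that another can deliver.

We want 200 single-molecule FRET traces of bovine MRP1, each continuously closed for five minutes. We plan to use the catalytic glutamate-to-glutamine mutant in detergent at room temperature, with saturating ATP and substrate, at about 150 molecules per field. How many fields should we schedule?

The schedule assumes that stopping one mechanism stops the event, which fails whenever a substitute exists. Reopening here corresponds to survival, hydrolysis to the blocked class, and reversal of closure to the other channel. By that route, mutant MRP1 reopens after about 30 seconds, no later than wild type. At best, roughly one molecule in ten thousand would last five minutes, so almost every field would yield nothing.

Book a pilot first. Compare the mutant, untreated wild type and wild type with 1 mM orthovanadate, measuring closed occupancy and dwell time, since vanadate isn't a guaranteed trap either. Keeping half the molecules closed for five minutes requires a mean dwell above about 430 seconds. Calculate the number of fields only once a trap qualifies, allowing for bleaching and for molecules that never close, which can reach 40%.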